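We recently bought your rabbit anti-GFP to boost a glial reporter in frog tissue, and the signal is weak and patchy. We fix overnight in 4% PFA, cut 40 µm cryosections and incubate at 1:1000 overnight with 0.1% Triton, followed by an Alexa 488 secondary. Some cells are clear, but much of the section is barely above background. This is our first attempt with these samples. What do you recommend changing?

The likeliest causes are overfixation and poor antibody penetration. I'd make these changes:

1. Fix for 2 hours at room temperature. For existing sections, try citrate retrieval (pH 6, 80°C, 20 minutes), which may quench native GFP.
2. Use 0.3 to 0.5% Triton with 5% serum, and incubate the primary for 48 hours at 4°C, ideally free-floating.
3. Compare 1:250, 1:500 and 1:1000 alongside reporter-negative tissue.
4. Switch to a far-red secondary to avoid the green autofluorescence of frog tissue.

A z-stack of an existing slide will help you prioritize: bright surfaces with a dim center indicate poor penetration, while uniform weakness suggests fixation or dilution. If scattered cells are bright at every depth, check live animals for mosaic expression and select evenly labeled ones.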